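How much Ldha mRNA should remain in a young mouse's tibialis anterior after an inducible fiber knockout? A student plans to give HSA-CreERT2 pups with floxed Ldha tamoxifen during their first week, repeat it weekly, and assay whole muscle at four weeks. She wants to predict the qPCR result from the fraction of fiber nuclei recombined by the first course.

Growing muscle gains nuclei from satellite cells, so that fraction is insufficient. Let a, b and c be the shares of control mRNA at harvest from original fiber nuclei, satellite-lineage nuclei and other cells. If p and q are the fractions of alleles deleted in the first two pools, and output per intact allele is unchanged, then:

Remaining fraction = a(1 − p) + b(1 − q) + c.

The shares sum to one, so she should expect 1 − ap if incoming nuclei escape, and a further loss of bq if they recombine.

Such recombination probably explains why, in overloaded adult plantaris with this driver, myomaker mRNA falls under continued tamoxifen yet holds steady when dosing ends before surgery, although total dose also differs. Labs disagree on that result, and in pups it is a risk to check.

She should compare vehicle with early-only and repeated courses of equal, age-appropriate total dose, testing fibers and unfused myogenic cells, including differentiating ones, for deletion. Since pups have fusion under way during either course, she should base her prediction on measured deletion and re-expression.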